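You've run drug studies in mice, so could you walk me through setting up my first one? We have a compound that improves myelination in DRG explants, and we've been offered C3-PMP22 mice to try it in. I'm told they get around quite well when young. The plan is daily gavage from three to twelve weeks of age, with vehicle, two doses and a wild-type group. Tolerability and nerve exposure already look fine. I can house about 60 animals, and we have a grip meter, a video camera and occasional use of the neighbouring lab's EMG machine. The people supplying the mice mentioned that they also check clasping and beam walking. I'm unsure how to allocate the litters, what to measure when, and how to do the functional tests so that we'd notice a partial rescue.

I'd use 16 mutants each for vehicle, low dose and high dose, plus 12 wild-type littermates given vehicle. Genotype before weaning, randomise within litter and sex, and have someone code the bottles. Staggered batches are fine if each includes every group. Gavage at 5 to 10 mL/kg by daily weight, using a flexible 22-gauge tube, and get supervised practice with weanlings first.

Young C3 mice move well, so make motor conduction velocity at twelve weeks your primary outcome. Book the EMG machine now, keep anaesthetised mice at 37°C with warm limbs, and record response amplitudes too.

Test behaviour at six, nine and eleven to twelve weeks, before that day's dose. Average five grip pulls with the same operator. After two training days, film three crossings of an 80 cm beam, about 10 mm wide, and count hind foot slips, going narrower if vehicle mutants rarely slip. For clasping, film from the belly side and measure the angle between the hindlimbs, because a 0 to 3 score can miss partial rescue. Mildly affected mice may take minutes to close their legs, so get approval for one continuous six-minute suspension from a fixed support, stopping for distress, and measure at 1 to 2 and 4 to 5 minutes. Pilot the timing in untreated C3 mice and wild types. If mutants close immediately, three 10-second suspensions will detect their deficit.

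Finally, fix femoral motor and sciatic nerves in glutaraldehyde for g-ratios and counts of large unmyelinated axons, and freeze the opposite nerves. Compare each dose with mutant vehicle, accounting for sex and litter. Expect to detect differences of about one standard deviation.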